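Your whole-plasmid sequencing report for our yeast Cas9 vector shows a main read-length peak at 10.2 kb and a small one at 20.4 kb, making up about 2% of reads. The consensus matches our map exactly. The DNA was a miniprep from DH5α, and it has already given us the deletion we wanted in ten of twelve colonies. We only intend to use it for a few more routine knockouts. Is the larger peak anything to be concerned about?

No, that peak is nothing to worry about, and you can keep using the prep. At exactly twice the length of your vector, it is almost certainly a plasmid dimer, meaning two copies joined head to tail in one circle. Small amounts are common in minipreps, even from recA strains such as DH5α, and 2% of reads is unremarkable.

A dimer carries the same sequence as the monomer, so it encodes the same Cas9, guide and marker. Your consensus matches the map, and ten deletions in twelve colonies shows that the plasmid is working well. There is no need to reclone, gel purify or resequence it for a few more knockouts.

Keep the DNA at −20 °C and use the same amount per transformation as before. If you eventually need more, grow it from a single colony as usual.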